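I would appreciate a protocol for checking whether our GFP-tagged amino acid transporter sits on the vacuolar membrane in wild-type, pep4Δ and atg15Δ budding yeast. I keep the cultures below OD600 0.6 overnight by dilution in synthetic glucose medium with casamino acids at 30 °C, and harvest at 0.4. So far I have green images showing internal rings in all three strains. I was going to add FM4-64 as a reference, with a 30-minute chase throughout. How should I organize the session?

Your 30-minute chase is appropriate. Timing becomes a concern when cultures enter early stationary phase, where dye takes roughly 3 hours to label wild-type vacuoles and often has not fully arrived by then in pep4Δ or atg15Δ. Such cultures need a chase worked out for each strain. Yours have been kept dilute and are harvested at OD600 0.4, so they are growing exponentially and the ordinary procedure applies.

1. Grow the three strains as you describe and record their densities at harvest. Include an untagged culture for checking background fluorescence.
2. Take 1 mL of each culture and pulse with 2 µM FM4-64 for 5 minutes at 30 °C, protected from light. Start the samples about 15 minutes apart so that none has to queue for the microscope.
3. Pellet the cells gently and wash twice with warm growth medium to remove free dye.
4. Resuspend in warm growth medium and shake for 30 minutes at 30 °C. During this time the dye passes from the cell surface through endosomes to the vacuole.
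5. Concentrate the cells, mount them alive in the same medium and image promptly. Confirm that the red rims follow the vacuoles visible by transmitted light.
6. Collect green and red images with the same settings for every strain. Use unstained GFP cells and stained untagged cells to check for bleed-through, since blue light also excites FM4-64.
7. Draw intensity profiles across the vacuoles. Green peaks that coincide with the red peaks support a membrane location, whereas green signal filling the space between them indicates material in the lumen.
8. Score the fraction of cells with each pattern, and repeat with independent cultures.

There is no need to add hours for the mutants. Your cells would keep dividing during the wait and move away from the density you chose to examine.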